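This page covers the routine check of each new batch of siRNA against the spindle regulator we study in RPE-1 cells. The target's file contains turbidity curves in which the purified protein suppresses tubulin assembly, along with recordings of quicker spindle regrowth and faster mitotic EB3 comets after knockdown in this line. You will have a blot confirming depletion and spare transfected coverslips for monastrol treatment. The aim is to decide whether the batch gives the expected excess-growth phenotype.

1. Start from the direction recorded in the target's file, because it determines how you can read the asters. With an uncharacterised protein, taxol-reversible asymmetry could reflect the loss of either a helper or an inhibitor of assembly. Our target already has matching biochemistry, regrowth and comet speeds, so the conventional interpretation applies and those assays need no repeating.

2. Give control and knockdown coverslips 70 µM monastrol for three hours, each with and without 2 nM taxol. Monastrol produces the monoasters, and taxol shows whether their distortion responds to damped dynamics.

3. Fix the cells, stain for tubulin and DNA, and count asymmetric asters on coded slides. Coding keeps your expectations out of a judgement made by eye.

4. Compare the counts with those for the last validated batch. Experience with this readout is uneven across laboratories, so confirm that it still behaves consistently in ours.

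5. Accept the batch if knockdown increases asymmetry and taxol reverses the increase. Record this as supporting the faster growth already measured in these cells.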